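At first glance I assumed that testing half the killifish warm first and half cold first would cancel any order effect. It doesn't. Warm-first fish retain extra heat tolerance after weeks in the cold, possibly through slow acclimation or lasting hardening, while cold leaves no detectable trace. So organisms measured under identical conditions can still differ because of their pasts.

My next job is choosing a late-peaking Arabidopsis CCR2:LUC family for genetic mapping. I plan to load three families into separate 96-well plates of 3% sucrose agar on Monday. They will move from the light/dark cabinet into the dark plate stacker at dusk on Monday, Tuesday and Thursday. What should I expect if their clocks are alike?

As with the fish, a shared test follows unequal histories. Their earlier temperature corresponds to my zero, one or three cycles in wells, though I can't infer a common mechanism.

The direction is a fact about seedlings, still unexplained: extra cycles in wells delay phase and progressively damp rhythms. I should expect Tuesday's family to peak about an hour late and Thursday's nearly three hours late, with more failed fits. I could end up trying to map my timetable.

I'll stagger sowing instead, transfer each family at six days old, and record from that dusk. When checking that my chosen family has a robust rhythm, I'll report unfitted seedlings and score each as a relative amplitude error of 1.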